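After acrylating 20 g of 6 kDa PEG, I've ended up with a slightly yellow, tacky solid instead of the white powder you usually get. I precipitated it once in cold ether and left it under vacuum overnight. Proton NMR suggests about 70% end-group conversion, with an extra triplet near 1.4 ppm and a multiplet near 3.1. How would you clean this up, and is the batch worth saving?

The batch is worth saving. Those signals match triethylammonium chloride, assuming you used acryloyl chloride and triethylamine. It precipitates with PEG in ether, so repeating that step alone won't remove it. The tackiness is probably water or solvent, and the yellow is typical of amine and acryloyl chloride by-products.

Dissolve the solid in about 150 mL of dichloromethane and wash with 20 to 30 mL of 2 M potassium carbonate, then a little brine. Invert gently and centrifuge any emulsion. Dry over magnesium sulfate, filter, concentrate below 35 °C and drip into ten volumes of stirred cold ether. Vacuum dry in the dark. A short alumina plug helps with lingering colour. If the material only swells in dichloromethane, it has crosslinked and I'd start again.

Repeat the NMR, expecting six vinyl protons per roughly 545 backbone protons at full conversion. Use a relaxation delay of at least ten seconds, since short delays can understate it.

At a true 70%, only about half the chains carry two acrylates, so I'd reacrylate for reproducible gels. Dry thoroughly, then use about two equivalents each of fresh acryloyl chloride and triethylamine per original end group in anhydrous dichloromethane under nitrogen. Add the chloride slowly at 0 °C, stir overnight at room temperature and repeat the workup.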